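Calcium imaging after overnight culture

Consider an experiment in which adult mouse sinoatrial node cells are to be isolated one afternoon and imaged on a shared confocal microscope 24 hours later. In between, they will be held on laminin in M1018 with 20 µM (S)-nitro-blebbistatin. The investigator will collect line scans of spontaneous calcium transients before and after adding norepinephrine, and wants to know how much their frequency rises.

Whether a holding period needs special attention depends on the medium. In M1018 with no drug, or with 10 mM butanedione monoxime (BDM), adult mouse pacemaker cells lose length and become rounded by 40 hours. Experience with BDM varies between laboratories, which is why its users should test it on their own preparations. Here the medium contains 20 µM (S)-nitro-blebbistatin, which maintains both length and spindle shape for longer than this experiment requires. The standard procedure therefore applies.

1. Prepare M1018 (10.7 g/L) containing 4 mM sodium bicarbonate, 10 mM HEPES, 1× penicillin-streptomycin-glutamine and 20 µM (S)-nitro-blebbistatin. Include 10% fetal bovine serum in the portion used for plating.

2. Seed the cells in laminin-coated, glass-bottomed dishes, and let them attach for four hours at 37°C under 5% CO2.

3. Exchange the plating medium for serum-free medium, keeping the drug at 20 µM, and return the dishes to the incubator overnight.

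4. Before imaging, wash the drug out with Tyrode's solution, as for any functional measurement. Load the calcium indicator according to the supplier's instructions, rinse, and allow time for de-esterification.

5. Bring the dish to a steady recording temperature, since spontaneous rate depends on temperature. Record baseline line scans at low laser power.

6. Apply norepinephrine, wait for the response to level off, and scan the same cell with the same settings.

7. Obtain each frequency as the reciprocal of the mean interval between transients. Divide the stimulated frequency by the baseline frequency to give that cell's fold change.

Each cell serves as its own reference, which allows for the natural spread of resting rates among pacemaker cells. Average the fold changes within each mouse, and report the mean across mice, with its confidence interval, as the response to norepinephrine.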